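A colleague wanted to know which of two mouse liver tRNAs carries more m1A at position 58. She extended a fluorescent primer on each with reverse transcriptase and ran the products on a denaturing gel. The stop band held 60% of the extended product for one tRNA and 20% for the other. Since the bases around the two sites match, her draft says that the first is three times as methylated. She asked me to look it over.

Both percentages count only molecules on which the enzyme stalled. Reverse transcriptase can also pass m1A, putting methylated molecules in the longer bands, and matching neighbours do not guarantee equal bypass. Both tRNAs could be 80% methylated, with stalling on three quarters of the modified copies in one and a quarter in the other.

The draft should drop the ranking altogether. If methyltransferase-depleted RNA confirms that the stops come from m1A, and short and long products are recovered equally, the gel supports occupancies of 60–100% and 20–100%, subject to background correction. Sequencing would add mismatches but still miss bypass with the correct T.

To settle the question, she should purify each tRNA from the same preparation, isolating a fragment if it has another m1A site. She should then run nucleoside LC-MS with an isotope-labelled internal standard. Occupancy is m1A/A times the adenosines per molecule, with roughly 10% error. Matching oligonucleotides cannot substitute, because their response may differ from native tRNA.

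Direct evidence for unequal detection is limited. Dividing each stop fraction by its measured occupancy will test it in her system.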